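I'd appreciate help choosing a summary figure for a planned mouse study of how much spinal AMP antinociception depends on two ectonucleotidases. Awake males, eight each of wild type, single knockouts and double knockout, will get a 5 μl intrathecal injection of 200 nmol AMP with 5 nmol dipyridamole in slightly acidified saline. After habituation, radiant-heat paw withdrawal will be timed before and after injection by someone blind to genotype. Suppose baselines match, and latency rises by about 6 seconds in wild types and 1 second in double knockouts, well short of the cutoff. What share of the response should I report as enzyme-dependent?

Report that about 83% of the response depends on the two enzymes, calculated as (6 − 1)/6. With eight mice per group, "roughly 80%" is suitable wording, accompanied by a confidence interval and the actual latency changes.

The simple ratio works because baselines match and neither group approaches the cutoff, so the wild-type response is not clipped and both increases are measured from the same starting point. Habituation and blinded timing also guard against the main biases in this assay.

You might wonder whether the dipyridamole, the acidified saline or the injection itself lengthens latency. Every genotype receives these, so a shared effect drops out of the 5-second difference. Such an effect would also have to fit within the 1 second left in the double knockouts, so it could not overturn the finding that most of the response needs these enzymes. Describe the figure as a share of the response to AMP plus dipyridamole, and leave the last second unassigned.

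Calculate each mouse's change from its own baseline at a time point chosen in advance, then take one minus the ratio of the group means, bootstrapping over animals for the interval. Show the single knockouts alongside, without expecting their losses to add up to 83%, since either enzyme may cover for the other. The figure describes antinociception at this dose, which need not scale directly with the amount of AMP hydrolyzed.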